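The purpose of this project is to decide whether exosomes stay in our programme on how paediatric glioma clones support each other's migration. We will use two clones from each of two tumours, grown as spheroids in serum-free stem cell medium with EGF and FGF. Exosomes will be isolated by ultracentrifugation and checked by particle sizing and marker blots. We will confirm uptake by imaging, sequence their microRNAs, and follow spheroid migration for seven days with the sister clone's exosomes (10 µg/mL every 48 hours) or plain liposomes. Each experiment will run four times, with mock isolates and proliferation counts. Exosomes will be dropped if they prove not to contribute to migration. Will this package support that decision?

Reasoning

What would it mean if sister-clone exosomes did no better than liposomes? The control spheroids receive no added exosomes, but they secrete their own continuously. Those vesicles enter narrow spaces between cells, where even modest release gives a high local concentration, and they have seven days to act. If the clones share the relevant cargo, the response could already be near its ceiling. Adding more would then change little even if migration depended heavily on exosomes. The experiment asks whether extra vesicles increase migration, while the decision concerns what naturally exchanged vesicles contribute.

Would uptake imaging and microRNA sequencing close that gap? Uptake can end in lysosomal destruction, and a cargo list does not demonstrate function. Pelleted vesicles supplied every two days may also reach mainly the outer cells, unlike continuous exchange between neighbours. A negative result would remain ambiguous.

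Could carried-over EGF or FGF produce a false positive? Both are already plentiful in the medium, so a trace in the pellet adds little, and mock isolates cover material from the medium itself. Could growth masquerade as migration? Small differences in division rate do compound over a week, but the proliferation counts should reveal them. Neither worries me much.

So I need to see what happens when the natural supply is reduced while the clones are together. Rab27a knockdown would lower exosome release, although it also affects other secretion, so restoring migration with isolated exosomes would be needed to attribute the effect. Incomplete suppression could leave enough vesicles to sustain migration, which makes the measured reduction important.

As it stands, I am confident that the package cannot justify dropping exosomes, because it risks missing a real contribution. Add sister-clone co-cultures with release suppressed in both clones, verify the fall in vesicle output, and include an exosome add-back arm. Drop exosomes only if strong suppression leaves the clones' mutual support intact and supplementation also does nothing.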